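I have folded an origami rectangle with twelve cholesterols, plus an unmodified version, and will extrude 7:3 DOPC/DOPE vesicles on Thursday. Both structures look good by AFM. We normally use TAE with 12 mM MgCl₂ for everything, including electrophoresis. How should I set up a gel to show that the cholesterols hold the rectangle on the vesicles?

Leave magnesium out of the entire assay, because it can stick even unmodified DNA to these membranes. Simply adding salt may fail once sodium disperses into a magnesium-containing tank.

Filter-exchange both rectangles into 50 mM HEPES, 500 mM NaCl, pH 7.6, and extrude your vesicles in that too. Cast and run the gel in magnesium-free 0.5× TAE, surrounded by ice water. Origami can survive this, though labs report mixed outcomes, so repeat your AFM. Credit the cholesterols only if the unmodified rectangle stays unshifted at your highest lipid concentration.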